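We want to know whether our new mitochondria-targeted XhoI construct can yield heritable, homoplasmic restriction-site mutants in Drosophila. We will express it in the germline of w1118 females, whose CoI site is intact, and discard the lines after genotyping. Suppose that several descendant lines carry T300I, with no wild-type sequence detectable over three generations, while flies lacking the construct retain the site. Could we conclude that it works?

You would be recreating a known allele in a convenient lineage, which can be risky because a mutation's consequences may depend on harmless variants inherited alongside it. Indeed, T300I is lethal at 29 °C with CoIII leucine 109, but is rescued by the proline reported in w1118. Anyone wanting the lethal phenotype must match the original maternal haplotype.

That interaction can mislead only a conclusion that depends on how the mutant performs. Yours depends on its DNA. Your flies may well be healthy in the heat, but proline elsewhere cannot make an intact CoI site read as T300I.

So yes, that result would show that the construct yields heritable mutants, homoplasmic within your detection limit. Use the w1118 females and genotype as planned.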